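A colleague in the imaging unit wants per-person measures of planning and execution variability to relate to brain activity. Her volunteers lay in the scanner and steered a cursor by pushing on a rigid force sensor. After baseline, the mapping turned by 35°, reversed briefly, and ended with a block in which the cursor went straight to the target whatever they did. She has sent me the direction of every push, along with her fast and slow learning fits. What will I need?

The handle doesn't move, but this is still adaptation, and both onset and reversal will swing the fast state. If its noise grows with its magnitude, constant variances would hand her too much execution noise and too little planning noise.

I'll take push direction as y = x_s + x_f + v. Each state keeps a fraction of itself, learns from the visible error plus qv, and receives planning noise. Here q is the anticipated share of execution noise v, and visible error is zero in the final block. Crucially, fast planning variance becomes s² + κ²x_f², while slow stays s². A Kalman filter with correlated state and measurement noise supplies the likelihood.

The evidence is slim and comes from reaching, so I'll fit constant noise and error-dependent execution noise too. Beyond AIC, my sharper test is to remove each noise-free prediction and slide a 21-trial window along the residuals, comparing group lag-one autocovariance with each model's simulations. Wandering plans should raise it after the switches, whereas corrected mispushes should lower it.

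If planning wins, she gets its trial average and time course, since no single percentage describes the session.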